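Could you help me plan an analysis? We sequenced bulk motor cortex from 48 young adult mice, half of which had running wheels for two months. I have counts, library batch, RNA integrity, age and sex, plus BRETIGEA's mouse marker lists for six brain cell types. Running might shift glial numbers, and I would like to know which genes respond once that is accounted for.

Start by finding out which types you can estimate, because the software will score even unrelated genes. Oligodendrocyte progenitors (OPCs) are the doubtful ones. In aged human cortex their markers hardly covary, so only the other five types are used by default. That may not hold in young mice, so let your samples decide.

1. For each type, correlate the top 100 markers pairwise across mice and take the median Pearson value. Roughly 0.4 or above is encouraging, and roughly 0.1 is poor. Neither is a validated threshold.
2. Estimate composition from 50 markers sampled at random from each top 500, using 25 from 250 for OPCs. Do this 100 times and correlate the resulting estimates.
3. Discard types that do badly on both checks, and compute SVD scores for the rest.
4. Fit uncorrected expression against running, batch, RNA integrity, age, sex and the retained scores, then compare with a fit lacking the scores.

If OPCs pass, keep them. Otherwise, report that their abundance could not be reliably adjusted for.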